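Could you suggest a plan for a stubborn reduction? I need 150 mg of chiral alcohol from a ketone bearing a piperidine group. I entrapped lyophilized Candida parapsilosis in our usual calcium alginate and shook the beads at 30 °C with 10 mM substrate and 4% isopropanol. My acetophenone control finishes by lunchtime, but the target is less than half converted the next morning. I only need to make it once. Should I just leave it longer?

Try gelling with zinc first. The gelling ion affects catalysis, and fresh zinc beads of this yeast can take slow ketones substantially further than calcium beads, even when the substrate carries an amine. Their drawback is faster decline on reuse, which your single run avoids.

Drip half your cell-alginate slurry into chilled 2% w/v zinc chloride and half into 2% calcium chloride. Cure for 12 hours and wash three times with 50 mM Tris, pH 7.5. Evidence is limited, so compare conversion at 2, 4, 8 and 24 hours, and confirm enantiomeric excess before scaling up.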